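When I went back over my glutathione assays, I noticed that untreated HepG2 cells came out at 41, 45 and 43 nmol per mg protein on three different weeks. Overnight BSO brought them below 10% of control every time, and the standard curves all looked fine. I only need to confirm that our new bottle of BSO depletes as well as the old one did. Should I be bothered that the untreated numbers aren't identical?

No, that's excellent agreement. Your values average 43 nmol per mg with a CV of about 5%, well within normal variation across weeks.

Run untreated cells and the new BSO at your usual concentration and overnight exposure, in triplicate, with the old bottle alongside if any remains. If the new one brings glutathione below 10% of that day's control, go ahead and use it.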